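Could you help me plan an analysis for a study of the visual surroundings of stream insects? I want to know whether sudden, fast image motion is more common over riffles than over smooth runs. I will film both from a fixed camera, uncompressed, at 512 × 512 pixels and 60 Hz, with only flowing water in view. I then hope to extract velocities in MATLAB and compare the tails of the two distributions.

A quick analysis could fill those tails with tracking errors. On water without distinct objects, Kanade-Lucas-Tomasi tracking makes large false jumps with the usual 31 × 31 window and three pyramid levels, and each jump would count as one of your fast events. The customary forward-backward threshold of 0.25 pixels also rejects most tracks.

In PointTracker, set BlockSize to [129 129] and NumPyramidLevels to 1. Together these reduce the jumps, although processing takes longer. Set MaxBidirectionalError to 8, a workable limit that has not been shown to beat intermediate ones. It retains more tracks without improving their accuracy.

Seed minimum-eigenvalue features on many frames, follow each for 32 frames forward and 32 backward, and calculate image velocity as v(t) = x(t+1) − x(t).

Track selection matters for tails too. In insect footage, keeping only complete, filtered tracks can cut kurtosis by more than half, and water may also be affected. Process riffles and runs with the same large-window settings and selection rules, and publish those rules beside the comparison.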